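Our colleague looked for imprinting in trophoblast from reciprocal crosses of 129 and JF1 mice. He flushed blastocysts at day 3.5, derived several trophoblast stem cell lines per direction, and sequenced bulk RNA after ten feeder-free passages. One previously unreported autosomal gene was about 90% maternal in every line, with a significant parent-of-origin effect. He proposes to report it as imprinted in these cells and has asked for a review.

Reading reciprocal maternal bias as imprinting is standard, but it can fail in dissected placenta, where attached maternal interface cells express genes that a bulk decidual correction misses. These lines, however, came from embryos that never implanted, so no such cells were carried along.

The ordinary calculation applies. One strain's share is 0.9 when maternally inherited and 0.1 when paternally inherited, giving a replicated bias of 0.8, well above a 0.4 cutoff. He needs no decidual correction and can report imprinted expression in these cells as proposed.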